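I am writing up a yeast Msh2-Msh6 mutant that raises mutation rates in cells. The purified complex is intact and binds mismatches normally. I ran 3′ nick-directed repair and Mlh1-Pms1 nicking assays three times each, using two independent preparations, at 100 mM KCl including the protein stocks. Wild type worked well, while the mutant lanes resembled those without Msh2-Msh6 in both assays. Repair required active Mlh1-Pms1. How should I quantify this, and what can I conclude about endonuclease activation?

The natural first move is to normalize the mutant to wild type in the buffer you already used, and that is right here.

A single buffer becomes misleading when a mutant looks proficient, because 100 mM KCl can conceal an activation defect that emerges nearer 140 mM. Such a mutant needs repair and nicking compared at both concentrations. Yours already sits at background in both assays under the permissive condition, in agreement with its phenotype. There is no apparent proficiency to challenge, so your conclusion needs no higher-salt series.

Quantify the fraction repaired or nicked in each lane, taking the reaction without Msh2-Msh6 as background. For each experiment, compute (mutant − background)/(wild type − background). Plot the individual values with their mean and spread, marking which preparation gave each point.

You can report that the mutant binds mismatches but fails to support detectable Mlh1-Pms1 activation or 3′ nick-directed repair at 100 mM total KCl. Normal binding and agreement between preparations argue against a bad batch. These assays alone do not tell you whether recruitment or another step fails.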